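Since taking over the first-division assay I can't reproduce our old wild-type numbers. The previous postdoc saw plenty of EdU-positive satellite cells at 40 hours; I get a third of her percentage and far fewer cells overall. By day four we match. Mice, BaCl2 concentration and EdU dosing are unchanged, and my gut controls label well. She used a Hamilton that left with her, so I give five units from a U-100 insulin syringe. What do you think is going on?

I suspect you're injecting more than she did. Five units on a U-100 syringe is 50 µl, and a Hamilton may well have delivered only 10 or 20 µl. BaCl2 kills satellite cells as well as fibres, and a larger volume leaves fewer survivors that start dividing later but catch up by day four. Matching at day four therefore doesn't show that your injuries match. Your gut controls argue against an EdU problem.

1. Find her volume, needle gauge and injection pattern in her notebook, or ask her. If she wrote "5", check whether she meant microlitres.
2. Compare your 40-hour sections with hers, if any survive. A broad necrotic core with few nuclei and Pax7 cells confined to the rim would support overinjury.
3. Inject her volume with a Hamilton into one leg and your usual dose into the other in three or four mice, then harvest at 40 hours. If her volume is unknown, try 10 µl of 1.2%, a good starting dose for this assay in tibialis anterior, though not a proven optimum. Insulin syringes are too coarse for that. Check several levels for uninjured patches, which dilute the EdU percentage. Even 10 µl loses about half the satellite cells early on, so report counts alongside percentages.

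If she also used 50 µl, suspect placement or leakage, since a missed injection leaves satellite cells quiescent. You'd then see mostly intact fibres. Practise with dye in a cadaver, injecting slowly along the muscle and pausing before withdrawal.

Should the injuries match, compare digestion and gating or counting criteria, then run 36, 48 and 60 hours to establish your own baseline.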